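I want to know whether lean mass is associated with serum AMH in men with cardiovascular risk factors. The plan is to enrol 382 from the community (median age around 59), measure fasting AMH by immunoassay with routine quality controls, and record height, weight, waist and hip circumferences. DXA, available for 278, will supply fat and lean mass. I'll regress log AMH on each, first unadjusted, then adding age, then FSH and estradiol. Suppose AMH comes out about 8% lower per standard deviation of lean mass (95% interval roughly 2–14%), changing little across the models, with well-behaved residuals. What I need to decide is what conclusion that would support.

The lean mass estimate rests on 278 of the 382 men, so it is worth considering whether the missing 27% could have created it. Scanned men merely being younger or lighter would not be enough. To distort the slope materially, scanning would need to depend on AMH, or something closely tied to it, beyond what lean mass and the covariates explain. For example, muscular men with high AMH would have to be preferentially missed. Neither participants nor staff are likely to know AMH when scans are arranged, and the obvious indirect routes, age and gonadal function, are largely represented in the models. Nothing here suggests such selection. The main cost of the missing scans is precision, which the interval already reflects.

The estimate's stability indicates that age, FSH and estradiol explain little of the association, and the residuals support the log-linear model. The interval excludes zero but runs from a slight difference to a moderate one. Because the measurements are cross-sectional, they do not establish which way any influence runs.

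The supported conclusion is that, among these community-dwelling men with cardiovascular risk factors, greater lean mass is modestly associated with lower serum AMH. I would report about 8% lower AMH per standard deviation of lean mass (95% interval roughly 2–14%, n = 278), largely unchanged by adjustment for age, FSH and estradiol.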